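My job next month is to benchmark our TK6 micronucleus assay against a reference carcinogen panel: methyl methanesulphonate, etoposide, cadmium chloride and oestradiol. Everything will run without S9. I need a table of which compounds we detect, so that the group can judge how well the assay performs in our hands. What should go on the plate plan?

Ordinarily I'd give everything 4 and 23 hours, but both exposures miss oestradiol in TK6 cells, and I could end up blaming our scoring. It turns positive at 40 µM and above with 48 hours of treatment.

So I need a 48-hour arm spanning 40–60 µM, then 23 hours in cytochalasin B at 4.5 µg/ml. Parallel flasks without the blocker will tell me whether relative population doubling stays above about 50%.

I can't assume other compounds share this delay. They keep the usual schedules, and oestradiol's row stays blank until I've scored the long arm.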